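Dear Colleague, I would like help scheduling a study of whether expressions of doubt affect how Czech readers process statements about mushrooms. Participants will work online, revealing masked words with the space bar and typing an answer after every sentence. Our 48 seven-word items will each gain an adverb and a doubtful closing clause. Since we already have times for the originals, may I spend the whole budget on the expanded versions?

Reusing the originals is the natural first choice, but it would mislead you. In your online Czech task, groups receiving expanded sentences take about a quarter less time over the unchanged words, and you would attribute that to doubt. The cause has yet to be pinned down.

Reserve money for a pilot, allocating people at random in one period to the originals or to expansions expressing no doubt. Compare their shared words. If the interval excludes any important difference, run your two conditions concurrently. Otherwise, start by trying equally long neutral controls, recruited alongside the doubtful versions.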